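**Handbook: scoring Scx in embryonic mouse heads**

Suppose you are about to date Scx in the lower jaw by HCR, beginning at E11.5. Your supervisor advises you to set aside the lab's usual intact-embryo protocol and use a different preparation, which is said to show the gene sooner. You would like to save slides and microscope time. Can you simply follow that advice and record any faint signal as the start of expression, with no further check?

Rely on the preparation, but keep the controls. Fresh-frozen sections show low E11.5 facial Scx that fixed whole mounts miss, even with doubled probe.

1. Freeze unfixed embryos in OCT, cryosection, run HCR on the slides, and image uncleared by confocal, because this combination detects the early signal.
2. Compare with a no-probe slide at identical settings, because background can resemble weak expression.
3. Confirm the location, because facial signal may lie outside the lower jaw.
4. Since the true onset is unsettled, record a positive as "at or before E11.5," name the method, and section younger embryos next.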